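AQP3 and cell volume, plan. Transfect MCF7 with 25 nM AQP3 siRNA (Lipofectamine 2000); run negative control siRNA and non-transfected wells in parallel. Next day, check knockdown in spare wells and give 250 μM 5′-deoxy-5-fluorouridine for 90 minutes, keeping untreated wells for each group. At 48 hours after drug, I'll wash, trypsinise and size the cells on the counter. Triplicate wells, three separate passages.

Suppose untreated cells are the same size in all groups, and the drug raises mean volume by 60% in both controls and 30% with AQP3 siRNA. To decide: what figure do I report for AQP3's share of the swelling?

Baseline sizes match, and the two controls swell equally, so transfection itself isn't altering the response. Silencing removes 30 of the 60 percentage points of swelling.

Could the knockdown have faded by the time I size the cells? That is about 72 hours after transfection, within the usual working period of siRNA, and the drug slows the division that would dilute it. Any AQP3 message induced by the drug is also a target for the same silencing machinery, which acts repeatedly. A major loss of silencing is therefore unlikely, and the halved swelling indicates that it worked during the relevant period. Residual AQP3 would make me underestimate the contribution somewhat, as with any knockdown, but could not create the difference.

I'll calculate the fraction against negative control siRNA for each passage, and give the mean and spread of the three values alongside the measured knockdown. The figure is (60 − 30)/60, so I'll report that about 50% of the swelling depends on AQP3, as measured by silencing.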